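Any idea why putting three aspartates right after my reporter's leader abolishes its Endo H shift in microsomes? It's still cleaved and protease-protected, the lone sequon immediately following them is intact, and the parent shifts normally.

Most likely the protein is imported normally, but oligosaccharyltransferase now skips the sequon. An asparagine four residues from the cleavage site can be used well, as your parent shows, but three acidic residues before it can prevent glycosylation while leaving cleavage intact, possibly by making it a poorer substrate. With no glycan, Endo H has nothing to remove. Some acidic N-termini are still glycosylated, so confirm it for yours.

The aspartates could also be slowing cleavage, so the site misses its chance even though processing looks complete at the endpoint. Less likely, cleavage has moved downstream and removed the asparagine or left it at the very N-terminus.

First, run parent and mutant side by side on a long gel, with and without Endo H. Untreated mutant should line up with deglycosylated parent. Charge can alter mobility, so if they differ, check that the mutant runs level with its own Asn-to-Gln version. Include a translation without membranes to mark the precursor, and confirm that proteinase K destroys the protected band in 1% Triton.

The best fix to try for all three causes is to leave the aspartates in place and move the sequon at least 15 to 20 residues past the cleavage site, using a neutral glycine/serine spacer. Use threonine as the sequon's third residue, avoid proline within or just after it, and put the same spacer in the parent. If the shift returns, the problem was local to the site.

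If you need the mechanism, make a version with three alanines, which separates charge from the effect of altering that stretch at all. To check cleavage speed, block initiation after about five minutes and compare precursor processing from 5 to 60 minutes. Lingering mutant precursor suggests slow cleavage, while matching kinetics favour a poor acceptor. A cleavage site that has moved by a few residues needs mass spectrometry or N-terminal sequencing.

Should the spacer fail, remove the original sequon and add a C-terminal opsin glycosylation tag to both constructs. Meanwhile, score import by protease protection, since the glycan would falsely report this mutant as import-defective.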